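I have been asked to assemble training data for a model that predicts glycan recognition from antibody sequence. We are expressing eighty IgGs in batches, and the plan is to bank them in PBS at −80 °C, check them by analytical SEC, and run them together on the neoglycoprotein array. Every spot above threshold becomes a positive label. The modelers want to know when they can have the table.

My labels could end up encoding freezer damage. Unprotected IgG can gain convincing, narrow binding on freezing while SEC still looks fine. I'll measure each concentration, then add one part 1 M trehalose to four parts antibody before freezing single-use aliquots. I'll judge quality from the array, watching dinitrophenylated BSA, the Kdo trisaccharide and an identically handled anti-protein IgG. Antibodies binding only those suspect spots stay unlabeled until retested fresh. Evidence for long storage is lacking, so I'll also profile unfrozen portions early and compare.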